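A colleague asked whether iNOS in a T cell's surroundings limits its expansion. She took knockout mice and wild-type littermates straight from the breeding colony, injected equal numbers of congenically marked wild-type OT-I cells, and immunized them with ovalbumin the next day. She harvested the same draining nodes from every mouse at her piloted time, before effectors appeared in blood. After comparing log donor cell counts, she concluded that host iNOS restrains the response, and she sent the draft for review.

Wild-type cells in a knockout host bring to mind a difficulty with bone marrow chimeras. When iNOS-deficient recipients have been irradiated, their inflamed nodes can fail to trap circulating lymphocytes. Specific counts then fall for lack of recruitment, and the apparent effect of the gene can reverse. Such experiments require each chimera type to be checked for swelling against its own uninflamed controls.

These recipients came straight from the colony and received only a T cell transfer before immunization. They were never irradiated, and intact knockouts are expected to swell normally. The combination that causes the difficulty is absent, so her ordinary comparison is appropriate and needs no extra transplantation controls.

The analysis should go ahead as follows.

1. Gate live, single CD8 cells bearing the donor marker, using the same gates for both genotypes.
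2. Multiply the donor fraction of live cells by the total live count for each sample, or use counting beads, to obtain an absolute number.
3. Sum the collected nodes within each animal, so that the mouse is the unit of replication.
4. Take logarithms and plot every mouse. Compare genotypes with Welch's t-test, or use a linear model with experiment as a blocking factor if there were several runs.
5. Back-transform the difference and its confidence limits to report the knockout-to-wild-type ratio of geometric means. Show total cellularity and donor frequency alongside, as usual.

A ratio above one, with an interval that excludes one, supports her conclusion. Her early harvest also makes it unlikely that departure of effectors explains the difference.

Her wording is suitably limited. The recipients lack iNOS in both stroma and their own leukocytes, so the experiment identifies an effect of the host without assigning it to a cell type. She claims no more than that, and I recommend keeping the analysis as it stands.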